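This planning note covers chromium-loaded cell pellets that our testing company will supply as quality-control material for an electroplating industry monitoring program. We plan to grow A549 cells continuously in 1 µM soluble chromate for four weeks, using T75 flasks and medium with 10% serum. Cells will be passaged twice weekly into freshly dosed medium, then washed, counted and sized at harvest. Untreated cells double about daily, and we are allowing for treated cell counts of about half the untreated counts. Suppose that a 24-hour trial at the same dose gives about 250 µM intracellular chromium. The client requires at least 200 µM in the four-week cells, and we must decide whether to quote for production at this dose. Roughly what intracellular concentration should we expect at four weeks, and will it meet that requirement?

What would simple accumulation predict? Chromate enters through anion transporters and is reduced to chromium(III), which is largely retained. With daily doubling, I might carry over half the concentration and add another 250 µM each day, approaching 250 ÷ (1 − 0.5) = 500 µM. That assumes uptake stays as it was on day one.

Would slower growth guarantee more? Half the count over a 3.5-day passage means 3.5 − 1 = 2.5 doublings, so dilution remains substantial. Chromium loaded early will be almost entirely diluted away, and the harvest will mainly reflect uptake during the last few days.

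Could the medium run out? Assuming 15 mL, a flask holds 15 mL × 1 µM = 15 nmol. Five million cells at an assumed 2 pL each occupy 10 µL and need 10 µL × 200 µM = 2 nmol, so supply looks adequate. Sizing the cells also covers any change in their volume.

Will four-week cells still take up chromate like fresh ones? Nothing here establishes that. A dose expected to halve cell counts, maintained over about eight passages, favors cells that admit less chromate, for example through reduced sulfate transport. They might instead adapt by tolerating damage, which would preserve loading, but a 24-hour trial cannot distinguish these outcomes. On the simple model, uptake below 200 ÷ 500 = 40% of its initial rate would fail the specification. An illustrative fivefold reduction would give 500 ÷ 5 = 100 µM.

So should we quote? I would not commit at this dose yet. My planning estimate is on the order of 100 µM, below the requirement, although my confidence in that figure is low because reduced uptake is an inferred risk and the cells could still pass. I would carry one small culture through the full four weeks and quote only if its measured chromium comfortably exceeds 200 µM.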